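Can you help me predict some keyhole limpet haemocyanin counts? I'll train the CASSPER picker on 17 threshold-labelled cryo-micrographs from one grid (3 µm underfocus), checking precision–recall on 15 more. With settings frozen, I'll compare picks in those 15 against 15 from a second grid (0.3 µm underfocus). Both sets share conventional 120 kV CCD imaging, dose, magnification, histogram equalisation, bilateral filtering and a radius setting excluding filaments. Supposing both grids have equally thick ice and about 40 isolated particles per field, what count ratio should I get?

Equal particle numbers give equal counts only if the particles are similarly visible, and defocus supplies most of the coarse contrast that a picker uses. At 120 kV and a 10 nm spacing, contrast transfer is roughly 0.4 at 3 µm underfocus but only 0.1 at 0.3 µm, including amplitude contrast. At equal dose, that means about fourfold less signal against the same noise. The finer detail retained near focus helps little on a conventional CCD.

Haemocyanin is very large, so some particles may remain detectable. However, your network will have learned only strongly contrasted particles with pronounced fringes. Histogram equalisation stretches noise along with signal, and bilateral filtering cannot restore contrast that was never transferred. With frozen settings, faint particles will tend to be labelled as background or break into patches that fail the radius criterion.

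Expect a near-focus to far-focus ratio well below one, as a rough guess below 0.5 for true picks and possibly near zero. False picks could pad the raw count, and your 3 µm validation will not predict either error. To measure the loss, record each test field at 0.3 µm and then at 3 µm, using the aligned second image for reference positions.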